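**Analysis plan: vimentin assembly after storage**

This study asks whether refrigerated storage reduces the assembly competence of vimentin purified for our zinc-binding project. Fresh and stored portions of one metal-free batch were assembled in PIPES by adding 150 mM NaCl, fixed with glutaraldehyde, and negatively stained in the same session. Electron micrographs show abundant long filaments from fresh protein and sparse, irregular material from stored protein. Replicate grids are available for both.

A hasty report could wrongly dismiss the sparse grids as a failure to capture large bundles. That concern arises when zinc drives assembly, and it calls for light microscopy of unwashed reactions made on a slide. These reactions used NaCl alone, whose 10 nm filaments stain well, as the fresh sample confirms. We will therefore analyse the electron micrographs as usual. A blinded scorer will record filament abundance, length and width in randomly chosen fields, summarized by reaction. Consistently fewer normal filaments after storage will be interpreted as impaired assembly.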